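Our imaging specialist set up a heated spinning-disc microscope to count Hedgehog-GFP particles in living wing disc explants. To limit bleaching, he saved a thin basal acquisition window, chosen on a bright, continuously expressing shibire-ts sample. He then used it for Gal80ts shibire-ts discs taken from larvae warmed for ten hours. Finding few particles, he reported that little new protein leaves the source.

Hedgehog's position under an endocytosis block depends on its expression history. Continuous expression gives basal membrane accumulation, whereas induction alongside the block gives puncta weighted towards the apical side, without that basal layer. His setup sample therefore pointed him to the wrong depth, and the low count says little about release. He should keep the induced discs at 32°C, scan from base through lumen in 0.5 µm steps, and choose planes from their own XZ views. This also tests the apical preference, which rests on qualitative evidence from fixed tissue.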